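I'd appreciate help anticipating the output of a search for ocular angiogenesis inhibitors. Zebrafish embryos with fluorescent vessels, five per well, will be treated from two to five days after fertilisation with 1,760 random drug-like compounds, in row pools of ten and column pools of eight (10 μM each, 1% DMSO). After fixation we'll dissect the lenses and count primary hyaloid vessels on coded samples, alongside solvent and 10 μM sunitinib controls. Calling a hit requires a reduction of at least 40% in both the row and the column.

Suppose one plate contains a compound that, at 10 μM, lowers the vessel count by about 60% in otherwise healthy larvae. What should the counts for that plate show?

Let's draw the plate as eight rows by ten columns. Its 80 compounds give us 18 pools, and the library fills 22 such plates. Our inhibitor appears in exactly two pools, at 10 µM in each, so pooling hasn't diluted it below its effective concentration. The 1% DMSO is generally tolerated and is matched in the controls.

Could the compound run out? Assuming a few hundred microlitres per well, we have a few nanomoles of it against roughly one or two microlitres of larvae. They would need to concentrate it around a hundredfold to deplete the medium appreciably. A lipophilic compound might do that, but the same loss would occur when it is tested alone, so it is already included in the 60% effect.

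Could its companions hide it? The pools carry 80 or 100 µM of total compound, and a toxic neighbour could make either well unscorable. We should expect some such wells across the library and retest their members singly, but nothing suggests that these two will be affected. Specific antagonism by a random neighbour is less likely still.

Then we have the coarseness of the count. If controls have roughly four primary vessels per lens, our inhibitor leaves about 1.6, and the cutoff is 2.4. With a rough scatter of one vessel between larvae, a mean of five is uncertain by about 0.45. The 0.8-vessel margin should therefore usually hold in both pools, though an occasional miss is possible.

We should see one row and one column at about 40% of the solvent count, both passing the hit criterion and intersecting at the active compound. If nothing else on the plate is active, the other seven rows and nine columns should sit near the solvent value, while sunitinib should show a clear reduction. We then confirm the compound at the intersection on its own.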